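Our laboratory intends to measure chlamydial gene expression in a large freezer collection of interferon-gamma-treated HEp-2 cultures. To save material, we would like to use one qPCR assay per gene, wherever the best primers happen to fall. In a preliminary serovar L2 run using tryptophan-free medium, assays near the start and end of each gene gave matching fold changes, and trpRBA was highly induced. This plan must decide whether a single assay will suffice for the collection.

The preliminary run cannot establish that assay position is irrelevant. Interferon-gamma can deplete RNA downstream of tryptophan codons in ytgCR, whereas medium withdrawal can miss this despite roughly 100-fold trpRBA induction. How widely this applies is unknown, so each target will be checked.

**Validation samples.** We will test the collection's interferon-gamma regimen and 120 µM indolmycin in tryptophan-free medium, piloting from an 8-to-28-hour infection window. Replete and tryptophan-free vehicle cultures will serve as references.

**Calculation.** Assays flanking each gene's tryptophan codons, at 95–105% efficiency, will yield 2^(Ct5′ − Ct3′). Comparably separated groEL_1 assays will reveal effects unrelated to tryptophan codons.

**Acceptance rule.** Agreement between ends will count only where ytgD:ytgA has decreased from its already low replete value. Induction of trpRBA will play no part in acceptance. Indolmycin remains mandatory, since an operon-level response does not ensure one within genes.

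**Decision.** Genes with stable ratios under both validated treatments will receive one assay. All others will keep two, reported separately. If the positive control fails, we will adjust treatment before deciding.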